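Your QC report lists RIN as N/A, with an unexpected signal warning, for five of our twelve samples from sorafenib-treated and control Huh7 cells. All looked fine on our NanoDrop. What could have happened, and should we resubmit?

Hold off resubmitting, as the RNA may be usable. That warning means the software found signal where it didn't expect any and withheld the score. NanoDrop cannot settle this, because intact and fragmented RNA absorb much alike.

Check which five samples were flagged and look at their traces. If they are mostly sorafenib-treated, the best bet is rRNA breakdown in stressed or dying cells, typically giving a smaller 28S peak and diffuse signal between 28S and 18S and below 18S. Repeating the same treatment would probably reproduce it, so try a lower dose or earlier harvest, and rinse off floating cells if survivors are your interest. If you see a few sharp extra peaks instead, test those cultures for Mycoplasma by PCR. Infection can give that pattern in treated cells even when controls look intact, though so can apoptosis.

If controls are flagged too, sharp 18S and 28S peaks with a stray spike or misassigned marker suggest a run artefact. Ask us to review the flag, which can often be overridden, or rerun the aliquots, diluted if overloaded. A broad hump near or above 28S suggests genomic DNA, which needs DNase treatment and cleanup. A smear towards short sizes that also affects controls suggests handling damage, best fixed by lysing fresh cultures directly in the dish.

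Send us the sample groups and intended application. If the cultures are infected, repeat with clean cells. Otherwise, only degraded samples are likely to need replacing, and for sequencing even those may work with rRNA depletion across all twelve, particularly if over half the RNA exceeds 200 nucleotides.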